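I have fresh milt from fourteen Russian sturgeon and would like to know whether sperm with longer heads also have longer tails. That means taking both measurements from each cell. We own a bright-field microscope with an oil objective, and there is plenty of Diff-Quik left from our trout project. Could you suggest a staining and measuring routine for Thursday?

A stained sperm head is not necessarily the size it was before staining. In Russian sturgeon, Diff-Quik swells heads even after fixation, and dips short enough to spare them leave tails barely visible. Plain eosin also trades swelling against poor contrast. You need both structures on one cell, so get Spermac before Thursday.

Start with a few smears. Give them 5 minutes in the kit's fixative, then air-dry them for 15 minutes at 37 °C. Stain for 1 minute each in A, B and C, with a tap water wash after every solution. Once they are dry, photograph them at 1000×.

Counting the acrosome as head and the midpiece as tail, expect heads roughly 8 µm long and 1.5 µm wide or slightly less, with tails a little over 50 µm. Rounded or much broader heads suggest swelling, and much shorter tails suggest unstained tips. This check matters because the recipe has had limited validation.

If those slides pass, stain the others and measure about 30 cells per male, listing any with an acrosomal filament separately.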